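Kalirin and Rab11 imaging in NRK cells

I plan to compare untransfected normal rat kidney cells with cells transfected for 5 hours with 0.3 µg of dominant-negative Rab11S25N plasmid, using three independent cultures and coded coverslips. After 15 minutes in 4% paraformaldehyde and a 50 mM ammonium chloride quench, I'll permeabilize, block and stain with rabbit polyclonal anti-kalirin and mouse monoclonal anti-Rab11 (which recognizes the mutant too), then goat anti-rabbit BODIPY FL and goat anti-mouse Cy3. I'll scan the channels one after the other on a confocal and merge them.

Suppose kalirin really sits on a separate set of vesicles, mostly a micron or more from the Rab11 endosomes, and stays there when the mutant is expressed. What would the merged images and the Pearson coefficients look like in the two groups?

Let's follow the labels onto the coverslip and see whether anything could put both colours in one place. Paraformaldehyde holds the proteins where they were, and ammonium chloride, which would swell acidic compartments in live cells, arrives after fixation. A micron is also roughly four times our lateral resolution, so the two vesicle populations should be resolvable in single sections, apart from some crowding beside the nucleus.

Could the secondaries create overlap? BODIPY FL is hydrophobic and can emit at longer wavelengths when densely packed, while an anti-mouse antibody can recognize rat immunoglobulin. To mislead us, these effects would have to produce puncta about as bright as the real staining. But our dye is tethered to antibody and applied after blocking, NRK cells make no immunoglobulin, and sequential scanning removes most bleed-through. Both secondaries come from goat, so they have no reason to bind each other. We would expect faint background at most, which coverslips lacking one primary would reveal.

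Then we have the mutant, which our Rab11 antibody also sees. S25N tends to be cytosolic and concentrated around the Golgi, so expressing cells may gain a red haze that tints green puncta yellowish. To raise Pearson substantially, though, that red signal must rise and fall with kalirin, and an even haze doesn't. After only five hours, expression should also be modest and limited to some cells. We should measure within a cytoplasmic mask, since shared dark areas in the nucleus and outside the cell would inflate the coefficient.

So we expect separate green kalirin and red Rab11 puncta in untransfected cells, and the same green puncta against a possibly more diffuse red pattern in expressing cells. Pearson coefficients should be low in both groups, roughly 0 to 0.3, with little difference between them and no convincing shared puncta.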